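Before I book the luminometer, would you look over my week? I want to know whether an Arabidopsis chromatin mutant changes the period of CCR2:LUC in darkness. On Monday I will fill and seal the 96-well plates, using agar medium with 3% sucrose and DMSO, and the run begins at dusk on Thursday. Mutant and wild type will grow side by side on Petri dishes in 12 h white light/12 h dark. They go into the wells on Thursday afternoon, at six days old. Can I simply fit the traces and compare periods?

Yes, that schedule works as written.

The three days between Monday and Thursday would matter if there were seedlings in the plates. Arabidopsis seedlings given one to three extra light/dark cycles in wells of this medium have progressively weaker and later CCR2:LUC rhythms once they are in darkness. Your plates spend those days holding only agar. The seedlings arrive at six days old and are recorded that evening, so they have neither extra cycles in the wells nor extra days of age.

Pour and seal on Monday, and leave both genotypes entraining on their dishes. On Thursday afternoon, place one seedling in each well, with mutant and wild type sharing each plate, and start the dark run at dusk. When it finishes, fit each trace by FFT-NLLS, the standard curve-fitting routine that returns a period and a measure of how reliable the rhythm is. Then compare the periods of the two genotypes as you normally would, giving the difference and its confidence interval.

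Go ahead and book the luminometer from Thursday at dusk.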